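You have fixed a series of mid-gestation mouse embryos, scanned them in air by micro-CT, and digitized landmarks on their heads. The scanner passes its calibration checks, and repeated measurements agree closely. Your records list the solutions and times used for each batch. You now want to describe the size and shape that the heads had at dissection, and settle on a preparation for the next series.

Correct each batch for its own fixative, using fresh centroid size = measured size / fraction retained. A blanket 10–20% allowance can err either way.

For day 10.5 heads given overnight 4% formaldehyde and 3.5 hours in Bouin's, expect to lose around a quarter of linear size, and divide by 0.735 without taking a cube root. Overnight 4% formaldehyde with glutaraldehyde costs much less. Use about 0.92 for scanned heads from 5% glutaraldehyde, or 0.96–0.98 for 1%. Report rounded estimates with the raw values and divisors.

Assess shape separately, since rescaling cannot restore it. Bouin's distorts during fixation, while the 1% mixture can keep size yet deform badly in air, possibly by sagging. For new work, start with the 5% mixture and an hour in iodinated contrast agent.

Experience varies between laboratories, so test your protocol. Photograph embryos submerged and identically posed when fresh, after fixation and after scanning. Divide mean centroid sizes by the fresh mean. Then superimpose landmarks, regress out somite stage, and check whether each embryo's Procrustes distance from its fresh configuration exceeds repositioning error.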